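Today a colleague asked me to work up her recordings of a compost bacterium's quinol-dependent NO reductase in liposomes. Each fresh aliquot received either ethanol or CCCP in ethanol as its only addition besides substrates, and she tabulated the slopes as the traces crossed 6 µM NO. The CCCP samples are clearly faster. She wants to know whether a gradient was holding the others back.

I would worry about hidden stimulation if valinomycin were present, since it can inhibit these reductases directly, or if the slopes came from high NO, which can selectively suppress uncoupled turnover. But she used CCCP alone and read everything at the same low concentration, so the ordinary calculation stands. I'll divide each CCCP rate by its paired ethanol rate and report the average with its spread. A ratio reproducibly above 1 indicates that an opposing gradient was restraining turnover, and I can tell her so from these recordings.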